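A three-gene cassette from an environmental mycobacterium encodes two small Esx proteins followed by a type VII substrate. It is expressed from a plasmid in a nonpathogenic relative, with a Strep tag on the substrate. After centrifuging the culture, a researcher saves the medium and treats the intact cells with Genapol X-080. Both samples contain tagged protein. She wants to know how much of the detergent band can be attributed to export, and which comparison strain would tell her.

Most people would mutate the conserved secretion motif and check that the medium goes blank. To see why that falls short, consider what each sample contains.

The medium reports protein that was exported and released. The extract reports something else:

Extract signal = exported protein retained on cells + nonspecifically extracted protein.

A negative control reveals the second term only if it removes the first while still making the protein. A blank medium shows only that release has stopped. A motif mutant can stop release and retain essentially the full extract signal, so using it as background can cancel the very quantity being sought.

The control must therefore be judged in the extract itself. Deleting the upstream esx pair can remove both signals, possibly because the Esx proteins contribute targeting information, although the mechanism is unknown. The procedure follows from these requirements.

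1. To preserve production, delete only the two esx genes, retaining the promoter and the substrate's ribosome-binding site, coding region, motif and tag.
2. To locate the protein, blot whole cells, medium, extract and extracted pellet from both strains.
3. To make absence meaningful, verify adequate cellular substrate. Blocked substrates often fail to accumulate, so no increase is required.
4. To exclude technical explanations, probe a lysis marker and endogenous surface proteins, such as PE_PGRS proteins in hosts that have them.
5. Accept the control when cells are positive and both medium and extract are negative. Persistent extract signal may mean chromosomal esx compensation, pair-independent export or nonspecific extraction, so test a mutant of the responsible system.
6. Because extractability does not guarantee exposure, immunostain intact bacteria. Splitting lysates by solubility cannot replace these checks, since the deletion may leave that split unchanged.

The evidence is qualitative and narrow, which makes step 5 essential. A double motif substitution remains unproven, but motif mutants are reasonable where no pair exists or extraction has already validated them.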